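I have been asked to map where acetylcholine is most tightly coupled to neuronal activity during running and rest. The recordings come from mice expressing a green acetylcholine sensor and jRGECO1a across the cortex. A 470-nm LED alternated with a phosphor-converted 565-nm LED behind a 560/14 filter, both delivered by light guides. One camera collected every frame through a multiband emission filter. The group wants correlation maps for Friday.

My maps could partly correlate the green sensor with itself. That 565-nm LED also emits near 425 nm, which can slip through its bandpass and excite green fluorescence that the multiband filter admits into the red frames. The size of this leak is not established, so I will image a green-only specimen with and without a 450-nm longpass in the 565-nm excitation path. If the signal drops by more than ordinary transmission loss, we must record again with the longpass fitted. Only with clean red frames will I unmix or map coupling.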